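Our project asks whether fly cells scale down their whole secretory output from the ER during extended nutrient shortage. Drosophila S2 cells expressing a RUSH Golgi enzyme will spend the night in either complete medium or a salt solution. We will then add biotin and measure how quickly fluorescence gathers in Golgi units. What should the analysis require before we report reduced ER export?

A RUSH delay will not suffice, because it includes biotin uptake and unhooking, which further RUSH cargoes would share. In human RPE1 cells starved for 24 hours in EBSS, ManII-SBP-GFP stays delayed while SLF-released ss-DsRed and endogenous ERGIC-53 recover. We will check for such disagreement in fly cells by adding an aggregated reporter released by SLF and a tagged endogenous cargo that needs no trigger. Each will be compared with its own fed control. We will report generally reduced export only if all three slow, and describe a RUSH-only delay as specific to that cargo or assay.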